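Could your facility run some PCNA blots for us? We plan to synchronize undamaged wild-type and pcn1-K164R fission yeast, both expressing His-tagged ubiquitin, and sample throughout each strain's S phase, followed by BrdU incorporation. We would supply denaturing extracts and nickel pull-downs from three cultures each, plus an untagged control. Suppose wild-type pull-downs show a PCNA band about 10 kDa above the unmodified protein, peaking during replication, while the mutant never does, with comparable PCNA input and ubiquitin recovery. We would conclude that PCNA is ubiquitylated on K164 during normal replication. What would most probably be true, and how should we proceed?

The first alternative I would consider is SUMO, which can also modify PCNA at K164 and is prominent during S phase in budding yeast. Neither the mutant nor the apparent size would settle that alone. However, you are purifying His-tagged ubiquitin under denaturing conditions, so a band that depends on the tag should contain covalently attached ubiquitin. Your untagged control addresses PCNA or its SUMO conjugate sticking to the resin, and denaturation excludes PCNA riding along with another ubiquitylated protein.

Could the mutant lose the band for a trivial reason? Sampling across each strain's own S phase guards against a shifted peak, while comparable input and ubiquitin recovery make a technical absence unlikely. The substitution could formally prevent modification at another lysine, but K164 is the conserved acceptor, so that is a strained reading.

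Next I wonder whether the signal really needs damage. PCNA ubiquitylation is usually taught as a damage response, but in fission yeast it also occurs in unperturbed S phase, so your proposed result fits the organism. Synchronization and labelling could add some replication stress, which matters mainly if you use hydroxyurea or heavy BrdU exposure. You have not specified either, and a G2 synchronization by size selection or cdc25 block and release, with BrdU given to parallel aliquots, would keep that concern small.

If you see the pattern described, I would be confident that your conclusion is right: the band is most probably PCNA monoubiquitylated on K164 during normal replication. Higher bands carrying additional ubiquitins would be compatible with that too. Go ahead with the three cultures per strain as planned, and send the inputs, pull-downs and untagged control together for PCNA blotting.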